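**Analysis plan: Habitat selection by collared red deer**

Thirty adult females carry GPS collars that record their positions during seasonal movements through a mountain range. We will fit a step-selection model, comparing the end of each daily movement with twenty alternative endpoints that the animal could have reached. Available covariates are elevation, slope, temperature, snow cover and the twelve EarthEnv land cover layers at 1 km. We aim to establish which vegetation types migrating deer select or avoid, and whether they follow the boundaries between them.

EarthEnv values are produced by merging several classified maps into one score per class. A middling score can therefore come from partial cover or from conflict among the sources. Conflict spreads the score over several classes, so deer crossing poorly mapped terrain could appear to avoid nearly all vegetation or to seek boundaries. Accurate collar positions do not remove this ambiguity. We will complete the following steps before interpreting selection.

1. We will tabulate the direction of each important class response. Declines in contrasting classes, such as forest, herbaceous vegetation and cropland, with no class rising, will be treated as a warning.

2. For every pixel, we will calculate certainty as C = max(p1, ..., pK), where each p is a class score. Open water will be excluded. All land classes will count, including those absent from the model.

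3. As the decisive check, we will map C beside predicted selection and compare used endpoints with their matched alternatives. No standard cutoff exists, so the alternatives will provide the reference. Steep and cloudy areas will receive particular attention.

4. If favoured locations have low C, we will make no claim of avoidance or boundary use. We will report that selection was strongest where land cover was uncertain, which could reflect mosaics, ill-fitting classes or misclassification.

5. We will distinguish these possibilities using independent aerial photographs or field plots. Heterogeneity indices from EarthEnv will not serve, because conflict among maps also raises them.

6. We will refit with terrain and weather alone, and then with canopy height or productivity replacing land cover. We will compare the extent and overlap of favoured areas as well as predictive performance, since good prediction does not show that a layer represents habitat.

The size of any bias is unknown, and the replacement predictors are not proven to be better. Real boundary use remains possible, and step 5 will test it.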